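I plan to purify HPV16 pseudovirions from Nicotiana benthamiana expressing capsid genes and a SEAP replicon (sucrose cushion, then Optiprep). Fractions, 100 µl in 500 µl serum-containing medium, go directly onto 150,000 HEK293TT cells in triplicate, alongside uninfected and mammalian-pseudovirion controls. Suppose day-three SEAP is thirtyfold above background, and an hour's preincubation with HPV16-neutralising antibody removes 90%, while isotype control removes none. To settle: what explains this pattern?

The reporter starts as replicon DNA in plant nuclei, where some is packaged and much is left free. The cushion and gradient discard most free DNA, along with soluble protein, but some could travel with the particles. Could that account for your signal? It would have to enter cells without transfection reagent, survive serum nucleases and reach the nucleus, all of which naked DNA does very poorly. It would also have no reason to respond to an HPV16 antibody. DNA stuck to the outside of capsids could respond, but it remains exposed to nucleases and lacks the protected, L2-guided route to the nucleus, so it is unlikely to contribute much.

The fraction could also carry ready-made enzyme into the well, either plant phosphatase or SEAP from leaky expression in the leaf. Since you assay the medium, any that survived would be counted. However, soluble enzyme should mostly stay above the particles during purification, and anti-capsid antibody would not remove its activity. Free DNA and carried-over enzyme together can therefore explain at most the resistant tenth, which leaves the wells at roughly three to four times background and may simply reflect incomplete neutralisation.

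The remaining particles bind cells, enter endosomes and deliver DNA, and the resulting SEAP accumulates in the medium. Losses along that route lower the signal, as might the roughly 5% iodixanol in your wells, but they apply equally to the isotype control and cannot create specific neutralisation.

The pattern is best explained by functional plant-made HPV16 pseudovirions delivering the SEAP replicon through capsid-dependent entry, with the HEK293TT cells then making the enzyme. Resistance to nuclease treatment would directly confirm that the DNA is enclosed, but you do not need it to conclude that the capsids mediate delivery.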